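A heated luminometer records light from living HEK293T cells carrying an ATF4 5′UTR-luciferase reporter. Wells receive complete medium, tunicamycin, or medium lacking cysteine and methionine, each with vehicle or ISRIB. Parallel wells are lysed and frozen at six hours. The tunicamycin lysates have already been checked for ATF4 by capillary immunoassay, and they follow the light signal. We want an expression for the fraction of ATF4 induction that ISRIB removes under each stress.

Write each signal as b + kX, where b is background, k is gain, and X is the amount of protein detected. Take unstressed (U), stressed (S) and stressed-plus-ISRIB (I) signals at six hours. Subtraction cancels b, and division cancels k:

Fractional inhibition = (S − I)/(S − U).

However, X is a different protein in each assay. Luciferase shares ATF4's translational control but not its transcription or turnover, and amino acid shortage may limit its synthesis. Nothing forces fractions that match under tunicamycin to match elsewhere. Under cysteine/methionine starvation, ISRIB can return luciferase to baseline while only partly lowering endogenous ATF4, so light overstates the block.

Error in the fraction also scales roughly as noise divided by S − U. Starvation induces the reporter weakly, so inspect fold induction first and distrust denominators near replicate noise.

Therefore, assay the remaining lysates, calculate both fractions for each stress, and use the immunoassay for claims about ATF4. The mismatch's cause is unresolved, and evidence from one cell line and dose cannot supply a correction factor.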